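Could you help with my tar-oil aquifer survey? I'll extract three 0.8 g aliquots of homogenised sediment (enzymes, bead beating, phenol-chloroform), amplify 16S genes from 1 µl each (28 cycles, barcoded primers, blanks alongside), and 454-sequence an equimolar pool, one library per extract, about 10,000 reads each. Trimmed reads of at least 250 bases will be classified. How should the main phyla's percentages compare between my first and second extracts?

Let's follow two aliquots through and ask where they could diverge. They start from the same homogenised sediment and undergo the same lysis, PCR and trimming. We may under-recover tough cells or poorly matched templates, but those biases should act similarly on both.

Our first real concern is that tar oil and humic material might carry over unevenly, leaving one reaction with few amplifiable templates. To move a major phylum by five to ten percentage points through chance, we would need to be down to roughly a hundred starting molecules. If we assume a modest million gene copies recovered in 50 µl, our microlitre holds about 20,000. Moderate inhibition mostly lowers yield, which equimolar pooling evens out, so we would worry only if an extract amplified weakly or resembled the blanks.

We also use a different barcode for each library, and primer tags can slightly alter amplification preferences. However, the template-binding sequence is the same, and summing many taxa into phyla tends to soften such effects. We would expect some extra scatter, with little chance of a reshaped profile. For scale, with 10,000 reads each, counting alone lets a phylum at 20% differ between libraries by up to about 1.1 points in 95% of comparisons, slightly more after trimming losses.

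We should therefore expect the first and second extracts to agree closely, with the same dominant phyla and percentages generally within a few points. Nearly tied phyla may swap rank, and rare groups will vary proportionally more.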